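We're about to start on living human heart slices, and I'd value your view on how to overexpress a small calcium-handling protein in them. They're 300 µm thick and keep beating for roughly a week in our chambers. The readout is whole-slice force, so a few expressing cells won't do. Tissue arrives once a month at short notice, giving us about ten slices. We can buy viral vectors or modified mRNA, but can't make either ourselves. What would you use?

I'd use a purchased serotype 5 adenovirus with a CMV promoter. It transduces adult cardiomyocytes well and expresses within one to two days, whereas AAV may take most of your week.

1. Order purified, high-titre virus and a matched reporter-only control now. Express the reporter from a separate cassette, since tags or 2A remnants can disturb a small protein. Keep single-use aliquots at −80°C and arrange biosafety approval before tissue arrives.
2. Use the first heart for dosing, with three slices each at roughly 10⁷, 10⁸ and 10⁹ infectious units per slice, plus one untreated. Make one slice per dose the control virus.
3. Apply it on the day of slicing, wetting both faces in a small volume for one to two hours at 37°C with gentle rocking. Then top up, resume pacing and change the medium next morning.
4. Follow force against each slice's baseline, expecting effects around days three to five.
5. Finish with a western blot and full-thickness cross-sections. Penetration is the main risk, and a bright surface can hide an untransduced core.

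For later hearts, split slices equally between your gene and control virus at the best tolerated dose.

If the core stays negative, try longer exposure, thinner slices or a grid of microinjections. If you fall back on AAV, pilot AAV6 first, since AAV9, the usual cardiac choice in animals, often does poorly in culture. Modified mRNA is better for a brief, early pulse, but even delivery through the slice is harder.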